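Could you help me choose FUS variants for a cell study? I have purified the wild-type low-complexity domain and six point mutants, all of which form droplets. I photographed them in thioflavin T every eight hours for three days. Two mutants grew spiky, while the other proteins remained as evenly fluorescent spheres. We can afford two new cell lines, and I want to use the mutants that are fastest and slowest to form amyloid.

Hold off on the cell lines, because those photographs cannot give you the ranking. Condensates light up with thioflavin T when new, and they can keep their shape and brightness as the sample makes fibrils. Your fastest mutant could be among the smooth spheres.

Rank them by bulk kinetics instead.

1. Set up all seven proteins at matched concentration with 20 µM dye in a sealed plate. Keep temperature and agitation identical.
2. From mixing onward, read every 15 minutes, exciting at 440 nm and collecting at 485 nm. Subtract a protein-free dye blank.
3. For curves that clearly exceed drift, compute f(t) = (F(t) − F0)/(Fplateau − F0), with F0 taken from fresh droplets. The half-time is where f reaches 0.5.
4. Compare new and aged material by negative-stain electron microscopy. Accept a half-time when unbranched fibrils have appeared, however the droplets look.

Choose the shortest and longest half-times that reproduce across purifications. Let unfinished curves run longer, and list flat ones separately as no conversion detected. Check their grids too, since some fibrils bind the dye poorly.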